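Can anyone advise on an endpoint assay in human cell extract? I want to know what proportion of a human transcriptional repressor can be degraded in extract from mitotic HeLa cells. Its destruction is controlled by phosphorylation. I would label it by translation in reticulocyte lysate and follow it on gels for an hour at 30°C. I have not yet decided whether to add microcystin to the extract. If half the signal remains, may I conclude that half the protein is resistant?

First find out whether the remainder depends on the substrate's preparation. Mouse Myf5 leaves reticulocyte lysate phosphorylated, and in mitotic Xenopus egg extract it is degraded less completely untreated than after phosphatase treatment. Should your repressor do the same in HeLa extract, some of the apparently resistant protein would reflect how you made it. With a different protein and extract, look for a change in either direction.

1. Make one labeled translation and separate it into three aliquots. Set one aside untreated.
2. Incubate the second with alkaline phosphatase bound to agarose for 30 minutes at 37°C, using enough to bring any slower bands down to the fastest position.
3. Put the third through the same incubation with plain beads. This is your mock.
4. Remove beads and free label by passing each aliquot through a desalting spin column equilibrated in 20 mM Tris-HCl, pH 7.5.
5. Add 2 µL of each to 18 µL of one extract at your assay temperature, and sample from time zero through an hour.
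6. Run an SDS gel, total all the repressor's bands per lane, and divide by the corresponding time-zero total. Compare endpoints and rates, and repeat to confirm differences.

When all three agree, carry on with untreated protein. When the mock differs from untreated protein, handling contributes, so compare the phosphatase sample with the mock. When only the phosphatase sample differs, give both results.

The poster followed up: "How much can I trust the phosphatase step, and what if the protein shifts straight back up?"

The answerer replied: "Even for Myf5 in frog extract, it only delays hyperphosphorylation, and with the phosphatase inhibitor microcystin present, treated Myf5 shifts rapidly anyway. For your protein, the comparison is the test of whether it helps. Leave microcystin out, and check that the bands collapsed before mixing. If they didn't, use more enzyme. If they did and all three curves still match, use untreated substrate and report the remainder as what survived under those conditions."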